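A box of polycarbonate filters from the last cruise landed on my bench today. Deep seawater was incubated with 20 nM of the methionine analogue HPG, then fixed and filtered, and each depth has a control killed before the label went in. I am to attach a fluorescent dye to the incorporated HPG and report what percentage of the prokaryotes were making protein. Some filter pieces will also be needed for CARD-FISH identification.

These cells will have taken up very little label, so my count depends on separating faint spots from background. My habit of embedding filters first would roughly double that background, and our standard azide could miss half the cells that picolyl azide finds. Extra copper or standard dye won't rescue them.

So I will leave the wedges unembedded and give each 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide, for 30 minutes in the dark at room temperature. Three water washes and 10 minutes of drying at 37 °C follow. Only then do the CARD-FISH pieces get their 0.1% agarose and hybridisation.

The membrane glows too. Drying it face down on a slide coated with 3% gelatine, then peeling it off, should cut background to about a third.

I'll score at least 800 DAPI-stained cells per replicate at one long exposure, with a threshold that passes under 2% of killed cells. The combination with CARD-FISH is unvalidated, so I'll check cell and signal retention on spare wedges first.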